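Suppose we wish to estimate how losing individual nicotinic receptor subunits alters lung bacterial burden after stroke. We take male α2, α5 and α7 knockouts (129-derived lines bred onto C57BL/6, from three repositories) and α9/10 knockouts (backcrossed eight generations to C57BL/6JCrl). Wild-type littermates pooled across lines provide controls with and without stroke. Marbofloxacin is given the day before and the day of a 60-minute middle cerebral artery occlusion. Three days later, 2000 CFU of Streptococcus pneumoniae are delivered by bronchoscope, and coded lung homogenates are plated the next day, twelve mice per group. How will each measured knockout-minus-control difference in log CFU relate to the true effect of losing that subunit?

Let's follow the 2000 CFU into the lung. The bronchoscope bypasses the nose, and delivery losses should be similar across genotypes. The first thing that could kill the inoculum is leftover marbofloxacin. With a mouse half-life of roughly a few hours, though, three days allows ten or more half-lives, leaving around a thousandth or less. That is unlikely to suppress pneumococci.

Next the bacteria multiply or are cleared, and here we meet host genes other than the receptor. Each comparison contains the subunit effect plus any difference between that line's background and the control pool's average. Inbred strains can differ substantially in susceptibility, but all these lines have been bred onto C57BL/6. Eight backcrosses leave under 1% unlinked donor genome, and even five leave only about 3%. Flanking 129 DNA and substrain differences remain, but they would need to shift burden severalfold to change our reading. If the scatter between mice is roughly one log, twelve per group gives a standard error near 0.4 log, and residual background effects are probably smaller. We can check the backcross records and plot controls by line for a gross outlier.

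Finally, bacteria reach our plates only if the mouse survives to sampling. Substantially greater mortality in one genotype could remove its highest burdens, but nothing given suggests that, and sampling one day after a small inoculum limits deaths from pneumonia. Proportional losses during homogenisation and plating subtract out on the log scale.

We should therefore expect each difference, taken against the wild-type stroke group, to approximate the true effect of that knockout, with a rough 95% uncertainty of 0.8 log and no consistent bias in either direction. Small effects could be missed. What we estimate is the total effect of lifelong loss, including any change in stroke severity, and for α9/10 it is the joint effect of both subunits.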